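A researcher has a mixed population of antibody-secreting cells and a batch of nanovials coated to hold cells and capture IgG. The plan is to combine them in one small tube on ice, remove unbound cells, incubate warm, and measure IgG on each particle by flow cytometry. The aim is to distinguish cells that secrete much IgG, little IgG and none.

**1. Can a cell that makes no IgG score positive after loading on ice?**

Yes. Cold slows release without abolishing it, and concentrated cells share their liquid with every nanovial. IgG from active cells lands on other cells' particles, where it resists later washing.

**2. What prevents this, and in what order?**

Mix unconjugated anti-IgG into the washed, chilled cells at about 25 µg/mL before they contact any nanovials. Load for an hour on ice without washing it away. Then rinse the particles twice with cold buffer on a 20 µm strainer, so that no blocker remains to compete during warming. Collect secretion for about 30 minutes at 37 °C, because prolonged capture can saturate particles and erase the difference between high and moderate output.

**3. How would the researcher know that it worked?**

The dose is not well established across samples, so parallel loadings with and without blocker are needed. Blocking should bring empty nanovials, and those holding IgM- or IgA-positive cells, closer to unexposed particles while sparing the brightest events.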